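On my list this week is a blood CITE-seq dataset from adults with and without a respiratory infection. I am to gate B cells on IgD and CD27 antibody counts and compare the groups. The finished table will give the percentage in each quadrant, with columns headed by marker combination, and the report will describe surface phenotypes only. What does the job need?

I would worry if IgD+ CD27− were standing in for antigen-inexperienced cells. In CITE-seq, that quadrant can hold many memory-classified cells, though results vary between labs, so I would check receptor mutations before making such a claim.

But this table reports surface phenotypes. A cell with that measured phenotype belongs in that column whatever its history, and extra gates would discard cells I should count. I will confirm that CD27 resolves the IgD+ CD27+ population, draw the usual quadrants, and compare the per-donor percentages.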